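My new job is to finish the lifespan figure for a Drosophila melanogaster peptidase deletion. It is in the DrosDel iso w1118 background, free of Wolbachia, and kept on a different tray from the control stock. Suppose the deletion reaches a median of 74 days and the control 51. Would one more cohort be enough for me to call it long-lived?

The 51 bothers me, since healthy flies reach about 70–90 days. An unnoticed infection can cost this background roughly 20–40% of its lifespan, and another cohort would simply inherit it. I'll test both stocks by RT-qPCR for Nora virus, the likely but unproven cause, using flies over three weeks old.

Bleaching restores positive stocks, and with this control I'd try it even after a negative result. So embryos of both get 3% bleach for 3 minutes and two 1-minute distilled water rinses. I'll retest, rerun beside unbleached flies, and pursue the gene only if the gap remains.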